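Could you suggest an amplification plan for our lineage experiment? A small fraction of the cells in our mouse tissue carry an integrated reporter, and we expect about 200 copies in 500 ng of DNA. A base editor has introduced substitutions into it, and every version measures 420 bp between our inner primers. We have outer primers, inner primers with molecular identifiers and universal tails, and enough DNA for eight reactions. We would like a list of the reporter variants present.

An ordinary tagged amplicon workflow, with one continuous final PCR, should serve you well.

Rare templates need more thought when they span something like 0.7 to 10 kb in one tube. Long products must then keep amplifying alongside short ones, and four ten-cycle rounds with bead cleanups and fresh mix are worth trying before any size fractionation. Your variants are all 420 bp, however. None has a length advantage, and such a short product amplifies readily, so extra rounds would mostly add handling.

1. Set up six independent reactions with 500 ng each, plus a water control and a reporter-negative DNA control.
2. Pre-amplify for six cycles with the outer primers and a proofreading polymerase. Clean with 1.0× beads.
3. Attach the identifiers in two cycles with the inner primers. Remove those primers thoroughly, since leftovers can retag molecules. Use standard bead buffer, because one that favors long fragments would discard your product.
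4. Amplify with universal primers in a single run, extending for about 30 seconds. Choose the cycle number by qPCR on a small aliquot, stopping before the plateau.
5. Confirm one band at 420 bp plus the added primer sequence, and check that the controls lack it. Purify, quantify and sequence, with a separate index for each reaction.
6. Group reads by identifier pair, discard chimeric pairings, and build a consensus for each group.
7. List the variants and the reactions in which each appears. Avoid merging by a loose identity threshold, because your real variants may differ by one base.

Pre-amplification gives each starting molecule several identifiers, so identifier counts are not cell counts. Put most trust in variants that recur in independent reactions, since an early polymerase error can survive consensus calling. Many input copies will be lost along the way, so an undetected variant may still be present.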